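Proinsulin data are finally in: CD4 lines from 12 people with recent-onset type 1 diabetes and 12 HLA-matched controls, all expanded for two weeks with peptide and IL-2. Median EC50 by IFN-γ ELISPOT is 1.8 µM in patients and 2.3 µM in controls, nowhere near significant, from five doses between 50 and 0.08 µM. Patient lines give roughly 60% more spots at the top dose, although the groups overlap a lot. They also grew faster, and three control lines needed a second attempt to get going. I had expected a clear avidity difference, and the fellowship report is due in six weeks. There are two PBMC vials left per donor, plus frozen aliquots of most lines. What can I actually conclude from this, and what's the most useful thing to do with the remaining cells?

You can conclude that most responding cells show no detectable difference in peptide sensitivity. But a high-avidity minority can add a low-dose tail while barely moving the EC50, and stopping at 80 nM could miss it. Also, fivefold dilutions give coarse EC50s, and two weeks with peptide and IL-2 can erase starting differences. Report the patient/control EC50 ratio with its confidence interval, calculated on log values, and flag curves that never plateau.

The extra spots and easier growth hint at more precursors or more memory cells in patients, but remain exploratory. Mention the three restarted controls, and check whether excluding them changes anything.

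First retest the frozen lines, matching expansion where possible. Use threefold steps from 50 µM to about 10 nM, then tenfold to 10 pM, with 30,000 cells per well in duplicate and several no-peptide wells. Prespecify the endpoint as the last consecutive dilution giving twice background and five extra spots, and compare by Mann-Whitney. There may be no tail, and bigger responses alone lower this endpoint, so check that backgrounds are similar and any difference survives scaling each curve to its maximum.

I'd also spend one vial per donor testing frequency ex vivo with an activation-induced marker assay. Rest the cells, add CD40-blocking antibody, and stimulate for about 18 hours with 10 µM peptide or vehicle, plus a small positive control. Stain for viability, CD3, CD4, CD154, CD69, CD137, CD45RA and CCR7, running matched pairs together. Responders will be rare, so aim for 3 to 5 million PBMCs each for peptide and vehicle, and pilot on spare material first. If background swamps the signal, use seven-day dye dilution on purified memory CD4 cells with autologous presenting cells.

Keep the second vial, and stop by week four to write.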